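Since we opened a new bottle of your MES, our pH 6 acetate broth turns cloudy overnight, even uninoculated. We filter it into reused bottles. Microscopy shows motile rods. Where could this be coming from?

Motile rods mean live contamination, and my first suspect is the reused bottles, since anything surviving there gets in after the filter. The new MES may be coincidence, though a stored stock solution can support growth. These are the sources I'd consider, in order.

- Bottles and caps can shelter bacteria in residue and liners. Scrub them, autoclave at 121 °C for 20 to 30 minutes with caps loose, or switch to sterile disposables.
- Filtration may be failing. Use a new sterile 0.2 µm unit, as 0.45 µm lets some small rods through, and replace any reused tubing.
- The MES stock, water or another component may carry a heavy load or be added after filtration. Make fresh solutions and filter the complete broth last.

To tell them apart, make broth with the new MES and with another lot, and filter each into both a sterile disposable bottle and a reused one. Incubate unopened for three days, and plate the water and stocks on R2A at 25 to 30 °C. Growth only in reused bottles points to the bottles, growth only with the new MES implicates that material, and growth everywhere suggests filtration or a shared component.

Discard the affected batches. If it follows the MES, set that bottle aside and send the supplier the lot number and your results for a replacement.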